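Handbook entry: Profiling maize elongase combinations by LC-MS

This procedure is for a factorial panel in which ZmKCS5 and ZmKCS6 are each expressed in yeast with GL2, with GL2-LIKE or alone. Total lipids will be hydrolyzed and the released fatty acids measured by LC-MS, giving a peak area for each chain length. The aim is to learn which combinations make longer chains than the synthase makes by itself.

1. Use wild-type diploid INVSc1 or BY4743. Both support extension by these pairs, whereas haploids lacking ELO3 do not.
2. Clone each gene behind GPD on a high-copy plasmid. The customary 48-hour GAL1 induction in galactose gives about twice the very long chain fatty acids in INVSc1, but nothing past the native 28:0. Changing the detector does not change what the cells make.
3. Include empty vectors and every gene singly, so that a new product can be credited to a pair.
4. Grow the panel in selective glucose medium at 30°C for 72 hours. These conditions yield 30:0 from all four pairs. Do not shorten growth to suit an instrument booking, because the extra day or the sugar may matter as much as the promoter.
5. Spike a spare control extract with a trace of 30:0 and confirm that you see it. Otherwise, an absent peak tells you little.
6. Record amount and longest chain in separate columns, since more product need not mean longer product. Score a pair as extending when it makes a longer chain that all its controls lack.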